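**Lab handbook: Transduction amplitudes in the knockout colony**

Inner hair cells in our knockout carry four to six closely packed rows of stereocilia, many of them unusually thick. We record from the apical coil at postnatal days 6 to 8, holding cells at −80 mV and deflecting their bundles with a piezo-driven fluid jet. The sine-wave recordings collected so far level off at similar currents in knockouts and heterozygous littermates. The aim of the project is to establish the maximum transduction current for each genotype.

Do not accept those plateaus as maxima. Crowded bundles can move poorly, probably leaving some rows understimulated, while a harder jet can split them and destroy transduction. Either error could hide a larger knockout current. The essential measure is to keep the sinusoid safe and add an excitatory offset.

1. **Program two identical bursts with a step toward the tallest row between them.** Try five cycles at 50 Hz, a 100 ms step and several seconds between sweeps. The first burst provides each cell's own reference.
2. **Settle the timing in pilot cells.** Try the second burst just after the step and during the held offset, then use one timing for both genotypes so that they are comparable. With a held offset, confirm that the negative half-cycle still closes the channels.
3. **Raise the sinusoid only until the current levels off.** Watch the bundle and stay below drives that separated rows in pilots, because forcing saturation loses current.
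4. **Hold that amplitude and add the step.** Start near a quarter of the sinusoid's peak drive. Increase cautiously until the second response stops growing, keeping the rows together.
5. **Calculate R = I2/I1 from the mean peak-to-peak currents of the second and first bursts.** A value above one suggests missed current. A value near one with flattened peaks supports saturation, and a lower value suggests adaptation, rundown or damage.
6. **Run the controls.** Omit the step to test for effects of repetition, and finish by repeating a small stimulus to detect injury. Discard sweeps following row separation or lasting current loss.
7. **Report I1, I2 and R by genotype.** The largest reproducible current estimates the maximum, and unsaturated responses are lower bounds.

These settings are unvalidated starting points, and the evidence is limited to immature inner hair cells, so judge the gain from your own ratios. Extra current neither locates the channels nor proves that all have opened.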